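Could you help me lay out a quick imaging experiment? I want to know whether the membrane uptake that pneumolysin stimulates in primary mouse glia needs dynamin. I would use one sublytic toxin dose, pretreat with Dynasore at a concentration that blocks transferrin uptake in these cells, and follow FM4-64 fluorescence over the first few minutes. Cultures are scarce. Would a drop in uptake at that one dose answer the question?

Go ahead with your single sublytic dose. Extra doses become necessary when an inhibitor adds to the toxin's damage or fails to reduce uptake. Chlorpromazine does both in glia at higher pneumolysin doses, which can lead people to dismiss a route wrongly. You are using Dynasore in a short glial assay, however, and there it reduces pneumolysin-induced membrane uptake without changing acute permeabilization. Its activity against transferrin is also covered, so you need not spend cultures on a toxin titration.

Split each preparation among vehicle, Dynasore, pneumolysin, and Dynasore with pneumolysin. Keep the solvent concentration, pretreatment time and imaging settings the same throughout, and record for the few minutes you propose.

Express every trace relative to its first value. Then divide the pneumolysin trace by the vehicle trace and the combined trace by the Dynasore trace, so that the drug's effect on resting uptake is accounted for. Compare those two ratios across independent preparations, and report a reduction as evidence of dynamin-dependent uptake at the dose you used.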